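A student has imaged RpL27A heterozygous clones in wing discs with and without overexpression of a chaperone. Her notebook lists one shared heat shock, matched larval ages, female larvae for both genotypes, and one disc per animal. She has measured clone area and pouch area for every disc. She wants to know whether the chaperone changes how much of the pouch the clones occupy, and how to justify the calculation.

Most people would divide clone area by pouch area and compare the two groups directly, and here that is correct. A group's expected coverage is pM + (1 − p)F, where p is its male fraction and M and F are the male and female means. Because Minute coverage is lower in males, unequal fractions can create false effects. Her larvae are all female and share a heat shock, so p is zero and the difference estimates the chaperone's effect in females. She can proceed with her usual two-sample comparison.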